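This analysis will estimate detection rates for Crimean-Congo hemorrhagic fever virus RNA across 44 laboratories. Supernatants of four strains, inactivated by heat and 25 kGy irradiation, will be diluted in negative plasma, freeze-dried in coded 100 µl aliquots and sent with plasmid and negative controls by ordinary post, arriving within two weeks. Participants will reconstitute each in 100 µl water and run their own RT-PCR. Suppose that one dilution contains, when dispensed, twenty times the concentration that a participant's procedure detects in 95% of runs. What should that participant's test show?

My first thought is whether the RNA will survive two weeks in the post. Plasma contains ribonucleases, but freeze-drying removes the water that they and spontaneous hydrolysis need, and RT-PCR requires only a short intact stretch. With a twentyfold margin, 95% of the amplifiable target would have to disappear just to bring the sample down to the level detected in 95% of runs. I wouldn't expect that from drying and shipping in a properly sealed vial. Even losing half would leave a tenfold margin. A damp vial or a long wait after reconstitution could do more harm, but neither is part of the plan.

I also wonder about damage from heat and irradiation. Both come before dispensing, though, so their effect is already included in a concentration measured as amplifiable RNA. Reconstituting a 100 µl aliquot in 100 µl adds no further dilution.

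I therefore expect the participant's test to be positive in virtually every run, provided the pellet is fully dissolved and promptly extracted. A real-time assay should cross threshold roughly four cycles earlier than at its detection limit, or slightly less after modest losses. A negative would justify examining that laboratory's handling, extraction and primer match to the strain.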